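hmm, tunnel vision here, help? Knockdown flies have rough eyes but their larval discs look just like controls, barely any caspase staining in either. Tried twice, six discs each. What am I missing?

You may be looking too early. Much of eye patterning, including a wave of normal cell death, happens in the pupa. Stain retinas at about 24 to 30 hours after puparium formation at 25°C, and check cell arrangement with Dlg or E-cadherin at 42 hours.

Roughness also needn't involve death. Coexpress p35, with a UAS-GFP control for Gal4 dilution. Rescue implicates caspases, while no rescue points toward patterning or proliferation, so try Elav and phospho-histone H3.

If you used anti-cleaved Caspase-3, it may miss low-level death, so try anti-cleaved Dcp-1 (1:200). Check your controls just ahead of the furrow, though normal discs can be nearly blank with either antibody. Include GMR-hid discs to prove the stain detects strongly induced death, and switch to TUNEL if it won't. Check driver-only adults too, since GMR-Gal4 alone can roughen eyes, especially at 29°C.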